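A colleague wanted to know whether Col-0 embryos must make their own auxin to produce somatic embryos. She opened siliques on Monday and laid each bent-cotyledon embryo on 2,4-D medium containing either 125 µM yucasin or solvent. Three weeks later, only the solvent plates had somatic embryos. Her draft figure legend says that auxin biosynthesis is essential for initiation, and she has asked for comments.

The legend goes beyond the data. Yucasin given at dissection can kill all the explants, which would produce the same zero however healthy the solvent plates look. She should check whether the treated tissue grew or was bleached and arrested, and call the result inconclusive if she cannot tell. For the repeat, all embryos should spend Monday on 2,4-D medium without inhibitor, then move on Tuesday to yucasin or matched solvent. She should score survival separately from embryo number, since only living explants can show a requirement for auxin synthesis.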